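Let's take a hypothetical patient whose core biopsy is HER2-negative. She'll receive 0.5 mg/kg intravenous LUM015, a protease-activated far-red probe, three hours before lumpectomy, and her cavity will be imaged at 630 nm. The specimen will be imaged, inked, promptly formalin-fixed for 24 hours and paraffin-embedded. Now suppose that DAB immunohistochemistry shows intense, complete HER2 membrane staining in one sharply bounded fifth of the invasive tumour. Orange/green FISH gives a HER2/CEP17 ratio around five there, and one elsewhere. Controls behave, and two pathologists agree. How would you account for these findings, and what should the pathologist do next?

Two independent measurements coincide in this tumour: one region has both HER2 protein overexpression and gene amplification, while the remainder is unamplified. The question is whether anything in the handling could produce that pairing.

Residual LUM015 is worth considering because FISH is read by fluorescence. Its far-red emission, however, is largely excluded by orange and green filters, and any dye surviving processing would give diffuse background. To turn a ratio of one into five, it would have to create discrete nuclear spots in the HER2 channel alone, in precisely the region that stains with DAB. It also offers no route to brown membrane staining under bright-field microscopy. Probe interference can be dismissed.

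Uneven fixation or an edge artefact can produce regional immunostaining, but prompt fixation for 24 hours is within the accepted 6–72 hour window, and neither artefact adds gene copies. The adjacent tumour, with readable signals and a normal ratio, provides an internal comparison exposed to the same probe and processing.

The findings are best explained by true intratumoral heterogeneity, with a clustered HER2-amplified subclone that the core missed, as can easily happen when four-fifths of the tumour is negative. At 20% of the invasive carcinoma, this contiguous population exceeds the 10% threshold. The pathologist should report the tumour as HER2-positive, IHC 3+ and amplified, with heterogeneity, stating the proportion involved and giving separate ratios and mean HER2 copy numbers from at least 20 cells in each population. The core should be reviewed and the discordance explained, with the morphology, grade and hormone receptor status of the positive area documented. Any nodal metastasis should also be tested for HER2. The oncology team should be told promptly, because the revised status makes the patient a candidate for HER2-directed therapy, depending on stage.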